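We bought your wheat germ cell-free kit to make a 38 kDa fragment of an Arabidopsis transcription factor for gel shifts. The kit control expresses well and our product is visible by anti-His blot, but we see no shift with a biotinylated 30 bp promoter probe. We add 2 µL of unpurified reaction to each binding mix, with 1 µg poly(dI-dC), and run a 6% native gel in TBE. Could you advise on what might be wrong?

My best bet is that too little active protein is competing with too much poly(dI-dC). A band on a blot can represent very little folded protein, and 1 µg of competitor can mask weak binding. Try 2 and 4 µL of reaction against 0, 0.1 and 0.5 µg poly(dI-dC), with about 20 fmol of probe in 20 µL. Include a reaction without template, since wheat germ has its own DNA-binding proteins.

If that fails, consider these causes in order:

- The complex may fall apart in the gel. Use 0.5× TBE, pre-run it, and run cold at 100 V. For a zinc finger protein, omit EDTA throughout and add 10 to 50 µM zinc to translation and binding.
- The fragment may be insoluble or incomplete. Spin for 10 minutes at top speed and blot the supernatant and pellet. Check that it includes the whole DNA-binding domain and any dimerization region.
- The probe may be unsuitable. Confirm annealing, center the motif, and test a known consensus site alongside. If only the consensus shifts, your protein is fine.

The free probe is a useful clue, as a faint or smeared band suggests nuclease activity, while signal in the wells suggests aggregation. If nothing shifts, purify and concentrate the protein from a larger reaction on nickel beads. Confirm any shift with a 100-fold excess of unlabeled wild-type and mutant competitors.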